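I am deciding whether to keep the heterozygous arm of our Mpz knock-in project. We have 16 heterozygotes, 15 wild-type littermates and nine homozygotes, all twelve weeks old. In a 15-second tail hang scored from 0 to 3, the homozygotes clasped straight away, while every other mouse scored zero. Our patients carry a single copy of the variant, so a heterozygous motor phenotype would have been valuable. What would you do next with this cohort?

Keep the heterozygotes, and retest them and the wild types for six minutes without a break. A mouse with mild neuropathy may hold its legs apart for a minute or two before they drift together, so your hang could have ended minutes too soon. Most wild types stay spread for all six. The homozygotes need no retest.

Once the longer procedure is approved, suspend each mouse by the tail from a fixed support and film its belly side, stopping for distress. Have a colleague who does not know the genotypes measure the angle between the hindlimbs at 1–2 minutes and 4–5 minutes, since a 0–3 score can miss partial narrowing. Use one mean per mouse per window. Make the late angle your primary comparison, and subtract the early angle from it to describe closure.

Evidence for those windows is limited, so also plot each minute to see when your line changes. Late narrowing would suggest mild impairment, which you should corroborate with rotarod and nerve conduction. A normal result would still leave neuropathy possible.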